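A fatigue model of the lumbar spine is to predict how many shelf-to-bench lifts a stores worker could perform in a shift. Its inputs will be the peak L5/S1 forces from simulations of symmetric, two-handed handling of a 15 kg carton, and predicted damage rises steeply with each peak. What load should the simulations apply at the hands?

A carton of mass m obeys ma = mg + H + S, where g is gravity, H the hands' total force and S the surface's support. Sharing equally, each hand receives F = −(m/2)(a − g) + S/2.

Mass-based modelling assumes S = 0. That assumption probably explains why it inflates most pickup and placement peaks by up to about a quarter, which the damage calculation magnifies. Results differ between labs, so check your setup for pelvis residual spikes at those peaks.

Measure H with handle load cells, apply its reaction without adding carton mass, and calculate fatigue from the resulting peaks.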